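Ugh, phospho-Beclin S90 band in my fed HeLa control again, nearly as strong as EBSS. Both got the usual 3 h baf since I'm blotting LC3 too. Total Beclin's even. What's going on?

My best bet is the baf. The usual 100 nM for three hours can raise pS90 even in fed cells, probably because blocking the V-ATPase generates reactive oxygen species, and S90 responds to stresses besides starvation. So fed plus baf isn't a negative control for this site, and it can make your EBSS response look small.

To check, run fed and EBSS, each with and without baf, with matched DMSO. Blot pS90 and total Beclin, plus phospho-S6K T389 and phospho-ACC S79 to report on mTORC1 and AMPK. If the fed band fades without baf, you have your answer. From then on, read pS90 over total Beclin from baf-free wells and use the full set for LC3 flux. I'd add a 30 to 60 minute EBSS well too, since phosphorylation can peak well before three hours. If you want to test the oxidative explanation, pretreat separate fed wells with 5 mM N-acetylcysteine for an hour, with and without baf, and look for loss of the band.

If the band stays strong without baf and phospho-S6K is low or phospho-ACC is high, the controls are probably stressed already. Use cells at about 70% confluence and give them fresh complete medium a couple of hours before starting. Harvest one plate at a time on ice, with one quick cold rinse, because lingering in PBS starts to starve them. Use fresh phosphatase inhibitors, or you can lose the induced signal and flatten the difference that way.

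If the baf-free cells look properly fed by those markers and still give the band, suspect the detection. Try a shorter exposure or half the load to rule out saturation, then treat some inhibitor-free lysate with lambda phosphatase alongside a mock-treated sample. A band that survives isn't phospho-specific, and one that survives Beclin knockdown isn't Beclin. In either case, change antibody or use phospho-ATG14 S29 as your induction readout.

Should you need everything from one lysate, try baf for only the last hour, or E-64d plus pepstatin A at 10 µg/ml each, checking against an inhibitor-free control that LC3-II still accumulates with little rise in pS90. Your existing lysates are still useful for LC3, so hang on to them.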